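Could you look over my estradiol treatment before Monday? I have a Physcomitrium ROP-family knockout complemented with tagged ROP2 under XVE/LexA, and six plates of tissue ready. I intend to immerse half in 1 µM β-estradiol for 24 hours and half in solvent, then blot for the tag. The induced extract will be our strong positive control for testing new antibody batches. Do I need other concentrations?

Your extract is an antibody control, so all you need is plenty of tagged protein. Closely spaced doses below 1 nM matter when someone is ranking developmental processes by the activity they require, because wide steps can jump over intermediate states. You have no such thresholds to find. Go ahead with 1 µM for 24 hours, a usual treatment for strong induction. Match the solvent concentration, harvest both samples together and load equal protein. Once you see a strong band of the expected size, freeze the extract in aliquots.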